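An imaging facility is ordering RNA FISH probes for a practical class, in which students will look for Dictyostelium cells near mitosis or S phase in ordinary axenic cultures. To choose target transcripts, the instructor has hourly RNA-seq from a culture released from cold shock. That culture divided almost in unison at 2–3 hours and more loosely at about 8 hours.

**1. Which transcripts should she choose?**

She should pick those peaking at 5–7 hours and significantly exceeding their 3-hour level, excluding hours 0–2 from the test. M/S transcripts crest before the second division becomes visible.

**2. Why not use the better-synchronized division?**

It poorly reproduces ordinary M/S expression and ends as growth transcripts peak. Her probes could light up growing G2 cells instead.

**3. How certain is the choice?**

Evidence for the timing is sparse, so she should try the probes on unchilled PCNA reporter cells, expecting some late-G2 staining too.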